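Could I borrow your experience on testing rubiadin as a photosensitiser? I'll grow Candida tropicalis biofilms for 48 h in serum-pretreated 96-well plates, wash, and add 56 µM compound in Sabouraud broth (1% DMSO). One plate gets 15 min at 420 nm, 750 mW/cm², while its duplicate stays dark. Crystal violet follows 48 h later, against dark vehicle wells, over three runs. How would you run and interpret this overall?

Your light dose works out at 675 J/cm², which matters for the control. Comparing against dark vehicle wells assumes that light alone is harmless, as it largely is for weakly absorbing cultures under modest red light. Candida, however, contains porphyrins and flavins that absorb at 420 nm, and hundreds of J/cm² can kill it. Amber Sabouraud broth also absorbs and can generate peroxide. Each well receives roughly 200 J, so absorbing just a tenth could warm 200 µL by about 25°C before heat losses. Substantial inhibition without rubiadin is therefore likely.

Crystal violet was developed to measure adherent bacterial biomass, and it tracks killing only if dead cells detach or growth stays suppressed. Dead yeast still stain, and survivors have 48 h to regrow, so it could also hide real killing.

As planned, you couldn't credit biomass loss to rubiadin. Run vehicle and rubiadin on both plates, irradiate in PBS, monitor well temperature, and then restore the broth. Try roughly 5 to 50 J/cm² at 20 to 50 mW/cm², choosing a dose that spares vehicle wells. Add colony counts immediately after exposure. Claim photosensitisation only if rubiadin reduces survival more against irradiated vehicle than it does against vehicle in the dark.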